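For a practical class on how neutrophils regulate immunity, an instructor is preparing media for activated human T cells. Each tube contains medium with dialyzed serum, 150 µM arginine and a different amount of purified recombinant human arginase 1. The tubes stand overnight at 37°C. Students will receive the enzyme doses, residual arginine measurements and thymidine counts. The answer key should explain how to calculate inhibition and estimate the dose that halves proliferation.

The calculation follows from a mass balance. Arginine remaining equals arginine supplied minus arginine hydrolyzed. At a fixed incubation time, more enzyme leaves less substrate, and once the supply becomes limiting, activated T cells synthesize less DNA. Counts should thus stay near control at low doses and fall at higher ones.

That argument would be incomplete if living neutrophils had conditioned the medium. They give off a small stimulant within minutes, while their arginase needs around two to three days to gain the upper hand. Their overnight supernatant can consequently enhance division even though it contains active enzyme. These tubes received only recombinant protein, so there is no source of the neutrophil stimulant, and the standard inhibition analysis applies.

1. Include an enzyme-buffer control and an arginine-free control. Also prepare the highest enzyme dose with 1 mM nor-NOHA present from the outset, alongside inhibitor alone.
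2. Give the T cells 48 hours of activation in each medium, followed by 16 hours with labeled thymidine.
3. Average the replicate wells. Call the counts at a given dose C, and the same donor's activated buffer control C0.
4. The fraction of proliferation retained is C/C0, so percent inhibition is 100 × (1 − C/C0).
5. Plot inhibition against the logarithm of enzyme dose, fit a sigmoid curve, and read off the dose giving 50 percent. The tested doses must bracket that value.
6. Plot inhibition against residual arginine as well. Stated enzyme units describe optimized conditions, so the measured concentration is the better guide to what happened in the tube.
7. Check that nor-NOHA brings the highest dose back toward control, as expected if catalysis caused the loss.

The key can attribute declining counts to arginine depletion and report the half-inhibitory dose for this medium and incubation time. No series of harvest times is needed.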